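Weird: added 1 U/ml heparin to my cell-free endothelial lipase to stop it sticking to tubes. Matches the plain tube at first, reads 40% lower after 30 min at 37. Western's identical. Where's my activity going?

My best bet is the heparin itself. Soluble EL loses activity at 37°C anyway, and 1 U/ml heparin can speed that enough to explain your gap, even though it stabilizes lipoprotein lipase. The inactive protein is still there, so a western can't see the loss. The mechanism is unknown, and I'd confirm the cause in your prep.

1. Faster inactivation fits best, since the gap develops during incubation. Omit heparin, or keep the enzyme cold until the assay. If it must stay, give controls the same heparin and incubation time, or the decay will look like inhibition.
2. Something in the stock, such as benzyl alcohol preservative, may be responsible, although that is less likely at this dilution. Try fresh, preservative-free heparin.
3. Heparin may promote slow aggregation, which SDS sample buffer would hide. Spin at about 16,000 g for 10 minutes and blot the supernatant. If the band drops, omit heparin and check that salt is near 150 mM.

To separate these, hold plain, current-heparin and fresh-heparin aliquots for 30 minutes, both on ice and at 37°C. Add heparin to an extra warmed plain aliquot just before reading, to exclude assay interference. Extra loss with both heparins only when warm, with EL still soluble, supports the first explanation. Loss with one stock implicates that bottle.

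For the sticking, use low-binding tubes and 0.1% fatty acid-free BSA instead, checking that BSA doesn't shift your readout. If those identical westerns sampled liquid drawn from each tube, you may have little sticking to prevent.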